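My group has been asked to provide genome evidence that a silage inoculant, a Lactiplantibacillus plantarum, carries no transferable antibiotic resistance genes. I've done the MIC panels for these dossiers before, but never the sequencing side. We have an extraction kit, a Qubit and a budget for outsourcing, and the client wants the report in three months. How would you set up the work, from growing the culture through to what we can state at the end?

I would outsource a closed genome, plasmids included, and analyse it to EFSA requirements, assuming an EU dossier. Check the current guidance and sequencing statement before ordering.

- In weeks 1 to 2, grow a single colony from the client's master stock in MRS at 30°C to late log phase. Use the same stock for MICs.
- Pretreat pellets with 20 mg/ml lysozyme at 37°C for 30 to 60 minutes, adding mutanolysin if lysis is poor. Extract with RNase and without vortexing, aiming for 2 to 3 µg by Qubit. Have the provider check purity and length, and freeze spare pellets.
- In weeks 3 to 7, get nanopore and Illumina data at about 100× each, or PacBio HiFi. Request raw reads, methods, contamination checks and recovery of small plasmids.
- By week 10, confirm species by ANI and search two current databases, such as ResFinder and CARD, reporting hits from 80% identity and 70% coverage. Assess whether each is intrinsic or acquired, its mobile context and its agreement with the MICs.

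That leaves time for repeats. Vancomycin resistance is intrinsic here, but any MIC above an applicable cut-off needs investigating.

If clean, state that "no known acquired antimicrobial resistance genes were detected", giving database versions, dates and thresholds alongside the MICs. Sequencing cannot exclude unknown genes, so agree that wording with the client now.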